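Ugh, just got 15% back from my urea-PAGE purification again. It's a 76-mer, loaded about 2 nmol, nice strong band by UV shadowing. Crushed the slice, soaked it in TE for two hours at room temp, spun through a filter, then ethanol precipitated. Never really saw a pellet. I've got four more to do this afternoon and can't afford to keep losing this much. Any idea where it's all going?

Most of it is probably still in the gel, with more lost at precipitation. Two hours at room temperature is short for a 76-mer, and TE alone has too little salt for ethanol precipitation. Your 2 nmol is about 50 µg, so good recovery should give a small visible pellet.

For today's four, crush finely and add at least three gel volumes of 0.3 M sodium acetate with 1 mM EDTA. Freeze on dry ice, thaw, and shake overnight at 37 °C (4 °C for RNA). If you must finish today and it's DNA, do two one-hour elutions at 50 °C and pool them, accepting a somewhat lower yield.

Filter, add 20 µg glycogen and three volumes of ethanol, and chill for an hour at minus 20 °C. Spin cold at top speed for 30 minutes, hinge outwards so you know where the pellet is, and rinse gently with cold 80% ethanol. An oligo cleanup column is a good alternative.

Read the A260 before and after precipitation, and keep the gel and supernatants. A low first reading means poor elution, while a big drop implicates precipitation. Around 50% recovery is respectable, especially from crude oligo, which includes truncated strands. If you still have the earlier gel pieces, soak them again tonight.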